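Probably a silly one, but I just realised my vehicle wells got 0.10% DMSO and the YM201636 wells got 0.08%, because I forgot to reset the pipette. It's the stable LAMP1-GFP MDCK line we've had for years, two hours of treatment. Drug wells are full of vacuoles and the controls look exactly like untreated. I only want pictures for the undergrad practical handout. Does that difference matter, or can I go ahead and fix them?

Go ahead and fix them. A difference of 0.02 percentage points of DMSO is negligible over two hours, and your controls got the higher amount and still look untreated, so the solvent isn't causing the vacuoles.

Take a few live pictures first if you can, because big vacuoles can shrink or crumple on fixation. Then use warm 4% formaldehyde in PBS for about 15 minutes, and skip methanol and detergent, which will keep the GFP rings looking their best. Image both conditions with the same settings so the students can compare them directly.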